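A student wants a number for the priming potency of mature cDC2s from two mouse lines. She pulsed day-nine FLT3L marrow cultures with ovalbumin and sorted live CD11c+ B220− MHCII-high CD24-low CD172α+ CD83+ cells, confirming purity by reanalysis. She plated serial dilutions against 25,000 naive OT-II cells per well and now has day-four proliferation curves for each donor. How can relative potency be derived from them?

Begin with what each well receives. Suppose it contains N sorted cells, of which a fraction f contribute almost no stimulation, while the others each contribute an average amount a. In a simple additive model, the total stimulus is S = N × (1 − f) × a.

Equal proliferation implies equal stimulus. At a matched response, lines 1 and 2 therefore satisfy a₂/a₁ = [N₁ × (1 − f₁)] / [N₂ × (1 − f₂)].

The f terms matter when the entire cDC2 gate is taken from an FLT3L culture. Weakly priming CD115+ CX3CR1+ precursors can then account for about half the cells, and a difference in their abundance can pass for a difference in potency. Those precursors are CD83-negative, however, and this student collected CD83+ cells. Their fraction is effectively zero in both samples, leaving the usual relation a₂/a₁ = N₁/N₂.

She can use her curves as they stand. She should fit proliferation against log cell number for each donor, check that slopes and plateaus are similar, and take the ratio of cell numbers giving half-maximal proliferation. That ratio estimates the relative potency of mature cDC2s.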